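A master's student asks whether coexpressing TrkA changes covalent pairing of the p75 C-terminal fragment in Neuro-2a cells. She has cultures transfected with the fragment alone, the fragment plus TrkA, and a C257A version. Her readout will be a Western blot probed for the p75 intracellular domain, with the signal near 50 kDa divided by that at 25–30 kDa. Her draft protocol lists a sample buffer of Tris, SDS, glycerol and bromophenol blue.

**1. How could her buffer distort the answer?**

It lacks reductant. Under that condition p75-CTF may run as a smear with a depleted monomer band, probably owing to aggregation. Undercounting monomer would overstate pairing by an amount she cannot know.

**2. What should she do instead?**

She should include 1% β-mercaptoethanol in every sample, well below the normal 5%. The smear clears at this level, yet the dimer joined through transmembrane Cys257 persists. She also needs cold lysis with protease inhibitors and 10 mM iodoacetamide, followed by uniform heating and time in buffer. Neither iodoacetamide alone nor equimolar DTT is a dependable substitute.

**3. How can she tell whether the amount is right?**

Because it derives from just one group's experience, she should try 0%, 1% and 5% on one lysate in spaced lanes. Crisp monomer alongside retained dimer means success. Vanishing dimer calls for less, and residual smear calls for slightly more. Fully reduced and C257A samples should show no dimer. She can then compare matched samples with and without TrkA, specifying the concentration used.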